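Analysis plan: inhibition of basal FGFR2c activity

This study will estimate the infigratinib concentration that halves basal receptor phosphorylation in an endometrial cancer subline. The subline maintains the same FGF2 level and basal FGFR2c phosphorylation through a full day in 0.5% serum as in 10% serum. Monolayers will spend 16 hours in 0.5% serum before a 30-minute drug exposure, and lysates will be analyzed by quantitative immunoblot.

The choice of medium was reviewed because overnight starvation can deprive FGFR2c endometrial cancer cells of both endogenous FGF2 and basal signal, concealing a probable autocrine loop. Outcomes are not uniform across laboratories, so an uncharacterized line would need both quantities checked in full and low serum. This subline retains both for longer than the assay lasts. Low serum will therefore reduce serum factors without sacrificing the activity being measured.

Each independent experiment will include vehicle, an inhibitor dilution series and a 300 nM infigratinib reference. Phosphorylated receptor will be divided by total receptor in every lane, using exposures within the linear range. Percent activity will be calculated from these ratios as 100 × (sample − reference) / (vehicle − reference).

A four-parameter logistic curve will be fitted against log concentration for each experiment. Half-maximal concentrations will be summarized as a geometric mean with a 95% confidence interval and reported as inhibition of basal activity. All cultures will be starved on the stated schedule, with no additional full-serum arm.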